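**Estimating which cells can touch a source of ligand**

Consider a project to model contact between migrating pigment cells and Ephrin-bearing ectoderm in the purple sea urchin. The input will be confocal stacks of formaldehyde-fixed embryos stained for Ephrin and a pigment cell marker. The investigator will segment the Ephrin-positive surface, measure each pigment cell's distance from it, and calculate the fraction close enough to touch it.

Every distance in this calculation depends on where the labeled surface ends, and fixation changes that apparent boundary. In embryos fixed in PEM, a buffer that stabilizes the cytoskeleton, dorsal Ephrin staining lies mainly on cytonemes extending as far as 15 µm into the blastocoel. These threads are a feature of the living embryo. A small amount of qualitative evidence shows routine formaldehyde and methanol missing them while still marking dorsal ectoderm. A cell touching a thread could thus be classed as out of reach.

Specimens should be fixed with formaldehyde in PIPES, EGTA and magnesium, using an established sea urchin formulation. Modified PEM is effective with a 20-minute fixation. After PBS washing and blocking, phalloidin is included with the antibodies to confirm actin in the threads. Profile stacks must cover their full length, with DIC defining the basal surface and ventral ectoderm supplying the negative control.

Contact does not demonstrate that signaling requires cytonemes. Report the result as potential contact, and calculate it from PEM specimens with the positive threads included in the segmented surface.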